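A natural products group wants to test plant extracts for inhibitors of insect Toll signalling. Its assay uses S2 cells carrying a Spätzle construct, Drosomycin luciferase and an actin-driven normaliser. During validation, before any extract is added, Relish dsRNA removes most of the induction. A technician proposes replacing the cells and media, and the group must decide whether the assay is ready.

Silence upstream components before replacing anything.

**1. Why is the Relish result insufficient?**
This Spätzle response can require Relish as well as Dorsal without upstream Imd signalling, making Relish an invalid negative control.

**2. What would validate the assay?**
Relative to induced GFP dsRNA wells, MyD88 knockdown should largely abolish induction, while Kenny knockdown should preserve it. That Kenny dsRNA must also suppress Attacin A induction by heat-killed E. coli.

**3. Can the group assume this pattern?**
No. Reports are mixed, so it should run these controls beside Relish and Dorsal in its own cells.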